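Peptide arrays are meant to find a phosphatase's targets: where the enzyme removes phosphate, antibody staining fades relative to buffer. Yet a catalytically inactive enzyme can fade many spots too. Nobody knows why, but the buffer comparison can overcount targets.

Electrical resistance is meant to report how tightly gut cells seal together. Add live yeast, harmless or otherwise, and it climbs for hours, possibly because the settling yeast themselves impede current. It can climb while the seals are opening.

In each case, an untreated control misses what the addition does incidentally.

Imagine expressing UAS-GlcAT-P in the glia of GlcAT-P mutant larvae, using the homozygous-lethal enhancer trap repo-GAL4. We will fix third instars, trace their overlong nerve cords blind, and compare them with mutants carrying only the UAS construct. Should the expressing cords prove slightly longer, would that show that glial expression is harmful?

Again, a whole package is present in one group and missing from the other, so its side effects pass for the activity under test. Our package includes a disrupted gene for glial differentiation. Like the yeast, though by a different route, it can push the reading against the real change. On limited evidence, one driver copy lengthens these mutant cords by nearly half, perhaps through repo dosage. Your apparently harmful transgene might be helping considerably.

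You cannot tell until you have the counterpart of the inactive enzyme: homozygous mutants with one copy of the same driver chromosome and no rescue construct. Keep any imaging reporter identical, and judge rescue by how far the expressing cords fall below that group, with a confidence interval.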